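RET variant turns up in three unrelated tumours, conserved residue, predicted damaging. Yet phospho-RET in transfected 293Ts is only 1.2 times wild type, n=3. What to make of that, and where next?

A 1.2-fold change is within blot noise, so there's no evidence of activation yet. However, overexpressed RET activates itself in 293Ts, which can hide a real difference.

Titrate the plasmid down tenfold or more, starve, and compare unstimulated phospho-Y905 over total RET, plus phospho-ERK. Include kinase-dead RET and C634R or M918T. If the known activator also resembles wild type, the assay is at fault. Stable Ba/F3 lines are then a better test, scoring IL-3-independent growth and its reversal by selpercatinib.

If the controls separate and your variant doesn't, try GDNF with GFRα1, then consider a passenger or loss of function, since "damaging" doesn't mean activating. Before making lines, check gnomAD, matched normals and whether those tumours have other drivers.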